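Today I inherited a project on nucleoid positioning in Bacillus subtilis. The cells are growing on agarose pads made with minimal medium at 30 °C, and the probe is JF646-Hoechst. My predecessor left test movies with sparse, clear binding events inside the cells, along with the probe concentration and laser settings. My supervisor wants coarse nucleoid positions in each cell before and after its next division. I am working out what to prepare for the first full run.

The first thing to decide is what the cells sit in. With fixed, permeabilised bacteria, I would reach for 100 mM Tris, 100 mM cysteamine (MEA) and 10 mM NaCl at pH 8.0. Rhodamine–Hoechst probes give more photons per frame in that than in PBS, without much change in binding time, so settling for plain buffer costs sharpness.

These cells, though, have to grow and divide on the pad. That brightness advantage is known from fixed E. coli, and I cannot assume it carries into a living cytoplasm. A nutrient-free solution with that much thiol would also disturb the very process I am following. Binding already provides the blinking, so ordinary growth medium is what I need.

1. I'll cast fresh minimal-medium pads with the probe concentration from the test movies, and prepare a few without probe.
2. I'll spot on exponentially growing cells, seal the pads against drying, and let them settle at 30 °C.
3. I'll take a transmitted-light image for cell outlines and check that the fluorescent spots remain separate.
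4. I'll record a short HILO burst at the lowest power that gives reliable fits. Nucleoids move, so a long acquisition would smear them.
5. I'll follow the cells in dim transmitted light and repeat the burst after division.
6. I'll fit the spots, estimate nearest-neighbour precision, and then merge consecutive localisations so that long events do not count repeatedly.
7. I'll express each nucleoid's centre as a fraction of cell length, using the outline taken with that burst.
8. I'll compare division times with those of unilluminated cells and probe-free cells. If imaging slows growth, I'll reduce the light or the probe.

Coarse positions do not demand the finest precision, but they do demand healthy cells. I'll make up the usual medium tonight.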